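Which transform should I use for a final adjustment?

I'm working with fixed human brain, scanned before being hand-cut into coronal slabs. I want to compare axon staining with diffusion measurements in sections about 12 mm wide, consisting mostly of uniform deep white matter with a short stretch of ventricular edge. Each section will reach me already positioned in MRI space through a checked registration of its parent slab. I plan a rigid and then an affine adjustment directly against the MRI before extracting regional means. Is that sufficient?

Yes, linear refinement is workable for these sections, and I would stop there.

An affine fit falls short when you are registering a photograph of an entire hand-cut slab. That face generally corresponds to a curved surface in the MRI, so the fit has to finish with in-plane and through-plane displacements optimized together. A whole slab offers plenty of gray-white boundary to guide those displacements.

Your sections will already have their positions from a checked slab fit. They are also small and mostly featureless. When such sections are refined directly against MRI, non-linear steps often exaggerate deformation in the feature-poor regions. Extra freedom could distort the very white matter you want to measure, even while the similarity score improves.

I would proceed as follows.

1. Remove the slide background and mask tears or other damage.
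2. Convert the section to grayscale and bring it down to the MRI resolution.
3. Start from the supplied placement, retaining the parent slab's transformation so that its depth information is preserved.
4. Run your rigid adjustment with a measure suited to different image contrasts, such as the distance between modality independent neighborhood descriptors.
5. Run the affine adjustment from that result.
6. After each adjustment, overlay the section on the resampled MRI. Inspect the ventricular edge and any gray-white boundary present, and check that the transformation implies no implausible stretching.
7. Map your regions into the diffusion data and calculate their means.

If an overlay looks wrong, look at the initial placement and the bounds you gave the optimizer. The fact that the tissue originally came from a hand-cut slab is no reason to add a deformable stage at this point. Go ahead with rigid followed by affine refinement, as you planned.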